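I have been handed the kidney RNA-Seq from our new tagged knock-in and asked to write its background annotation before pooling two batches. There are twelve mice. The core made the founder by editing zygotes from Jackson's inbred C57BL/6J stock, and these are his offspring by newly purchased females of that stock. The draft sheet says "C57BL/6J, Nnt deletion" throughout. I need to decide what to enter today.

Could an intact Nnt allele have entered this pedigree? That happens in lines such as K18-hACE2, where another strain contributed to the founders and its allele can persist under a C57BL/6J label. With that history I would genotype each mouse.

Our founder came from an inbred C57BL/6J zygote, and the mothers are the same stock. No other strain has contributed, so the usual inference holds. I will keep the annotation, note that Nnt status follows from the pedigree, and pool the data with the normal batch term.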